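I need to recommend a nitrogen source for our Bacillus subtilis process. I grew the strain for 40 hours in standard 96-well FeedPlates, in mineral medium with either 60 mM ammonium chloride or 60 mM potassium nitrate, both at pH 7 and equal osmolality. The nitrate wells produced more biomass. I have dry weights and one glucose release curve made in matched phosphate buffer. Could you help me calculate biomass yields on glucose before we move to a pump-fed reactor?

Normally one would divide both biomass gains by the glucose read from the buffer curve, but that assumes equal feeding, which your wells did not have. In the standard matrix, ammonium above about 20 mM takes away roughly half the measurable feed, whereas potassium nitrate leaves it intact. A shared denominator would make the ammonium yield look about half its proper size and could reverse your ranking.

First, set up both complete media without bacteria in the same plate type, at your culture volume, temperature and shaking speed. Sample three separate wells per medium at several times through 40 hours, weighing to account for lost water.

Second, fit glucose mass against time for each medium as m = v × t + m0. Retain m0, because the cells also receive the opening burst. Exclude the saturating region beyond about 13 mg in the ammonium series.

Third, check whether culture pH stayed between 6.5 and 8, where release is nearly constant. If conditions differed from the calibration, measure a rate v_i for each change alone and use m = v_ref × Π(v_i/v_ref) × t + m0, where v_ref is that medium's baseline rate. A combination kept out of the fit should agree within about 10%. Measure acidic nitrate medium directly, as the known pH response applies with ammonium present.

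Fourth, establish that both cultures were glucose-limited. They should show almost no residual glucose and a low oxygen transfer plateau following batch growth.

Finally, calculate yield = biomass gained / (v × 40 h + m0 + any starting glucose − residual glucose), using masses per well and each medium's own parameters.

Label these as yields on measurable glucose. The missing sugar may have reacted with ammonia inside the silicone, and it is unsettled whether cells consume the products. Confirm your choice in the reactor, where none of these plate corrections applies.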